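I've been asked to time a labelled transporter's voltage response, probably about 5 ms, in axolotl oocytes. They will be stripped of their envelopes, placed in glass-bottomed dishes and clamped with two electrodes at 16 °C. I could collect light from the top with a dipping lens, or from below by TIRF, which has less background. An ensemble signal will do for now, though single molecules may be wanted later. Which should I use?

One view is of a surface open to the bath, and the other is of a broad surface lying on a nonconductor. Charge spreads slowly under a contact like that, because a lot of capacitance is supplied through very little liquid.

Peeled Xenopus oocytes seal to glass and show this lag, unnoticed by the electrodes. I can only suspect it in axolotl, but these cells are large too. From below, I might be timing the cleft and calling the transporter slow.

I'll start from the top, then. If we move to TIRF, I'll need to prop the membrane on a wet, conductive polymer while keeping it within about 100 nm of the glass. My instinct would be albumin, but less sticking doesn't mean much more room. What works for Xenopus is 750 kDa polyethylenimine, a polycation I'd otherwise have avoided. I'll try about 8.6 mg/mL in saline on clean glass for 30 minutes, then rinse well without letting it dry. Comparing di-8-ANEPPS responses from undersides on coated and bare glass should show whether the problem and the cure carry over. I'll want charging in about a millisecond before trusting the rates.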